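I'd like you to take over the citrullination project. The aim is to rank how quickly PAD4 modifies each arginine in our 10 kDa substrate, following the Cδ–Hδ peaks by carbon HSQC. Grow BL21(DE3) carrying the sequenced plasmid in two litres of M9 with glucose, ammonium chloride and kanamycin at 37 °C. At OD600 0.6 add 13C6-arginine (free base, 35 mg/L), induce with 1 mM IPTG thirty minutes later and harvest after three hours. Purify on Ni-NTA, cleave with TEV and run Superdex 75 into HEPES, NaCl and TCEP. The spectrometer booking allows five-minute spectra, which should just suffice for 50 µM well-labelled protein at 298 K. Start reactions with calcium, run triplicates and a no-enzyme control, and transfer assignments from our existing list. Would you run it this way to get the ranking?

The ranking depends on seeing each arginine separately within five minutes, so I would trace what could weaken or confuse those peaks.

Most of the buffer looks harmless. HEPES avoids the calcium precipitation that phosphate would cause, and TCEP keeps PAD4's catalytic cysteine reduced without appreciably binding calcium. HEPES does give natural-abundance signals, but its carbons lie away from arginine Cδ. Gel filtration should remove imidazole and stray nickel. Uniform labelling introduces coupling between Cδ and Cγ, although short acquisitions will barely resolve it. Overlap is a real limitation for these peaks, but your existing assignments should already show which sites are distinguishable.

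The arginine deserves more attention, because it is also a nutrient. At 35 mg/L, roughly 0.2 mM, the free base will not disturb buffered M9, and plentiful ammonium should limit its breakdown for nitrogen. However, the cells will put it into all their proteins and divert some into polyamines. As a rough estimate, growth from OD600 0.6 to 2 consumes 25 mg/L for host protein alone, before allowing for those losses or an arginine-rich product. BL21(DE3) makes its own arginine, so as the supplement runs down, unlabelled synthesis from glucose takes over. Growth, yield and purity could all look normal while much of your substrate is invisible.

That dilution would affect every site equally, so it would not directly reorder the rates. It would, however, consume sensitivity that you cannot spare. Half labelling requires about four times the acquisition time for the same signal-to-noise ratio, which could blur the fastest sites together. The no-enzyme control would reveal weak peaks only once the booking had begun.

I think underlabelling is a substantial risk, though I am unsure of its extent, and findings on incorporation at such doses vary from lab to lab. I would make two changes: raise the labelled arginine to roughly 200 mg/L, and confirm about 90% incorporation or better by intact mass on a small trial culture before growing two litres. Otherwise, I would run it as you describe.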